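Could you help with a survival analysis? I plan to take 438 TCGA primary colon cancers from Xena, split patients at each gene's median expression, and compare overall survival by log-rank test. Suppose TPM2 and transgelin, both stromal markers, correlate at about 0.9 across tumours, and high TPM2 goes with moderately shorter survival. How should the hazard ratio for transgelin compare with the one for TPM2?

I begin with the tissue. Both transcripts come largely from smooth muscle, pericytes and activated fibroblasts, so bulk sequencing mostly records how much contractile stroma was in the sampled piece. Some of that could be bowel wall muscle rather than tumour-induced stroma. This matters for the biological interpretation, but it feeds both genes alike and should not pull their hazard ratios apart.

Next, expression becomes a rank and then a high or low label, and I lose the information about distance from the median. Could that arbitrary cut change the comparison? For roughly bivariate normal values correlated at 0.9, about 86% of patients get the same label from both genes. That is around 375 of 438, and the remaining 60 or so lie mostly near the median, where their risks should be similar. Another threshold could swap which gene looks slightly stronger, but a large difference would require those borderline patients to have strikingly different outcomes, which I have no reason to expect.

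Finally, the labels meet the survival data, where precision depends on deaths. Assuming roughly 100 deaths, each log hazard ratio has a standard error near 0.2, and the difference between these two correlated estimates has one near 0.15. Chance alone could therefore separate the hazard ratios by 15% or so, and occasionally by 30%. That is enough to put one log-rank p-value below 0.05 and the other above it without any real difference.

I expect transgelin's hazard ratio to be in the same direction and of similar size, perhaps slightly closer to one if TPM2 was picked as a top hit. If TPM2 gives 1.6, for example, I would expect about 1.5, with roughly 1.3 to 1.8 being unsurprising. I would read the two as one shared stromal association, rather than independent evidence or a meaningful ranking of the genes.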